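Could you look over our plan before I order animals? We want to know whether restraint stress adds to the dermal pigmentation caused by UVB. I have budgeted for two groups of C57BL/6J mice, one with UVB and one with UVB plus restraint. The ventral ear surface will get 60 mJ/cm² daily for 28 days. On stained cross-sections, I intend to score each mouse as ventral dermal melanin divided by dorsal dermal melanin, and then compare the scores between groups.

Please add a matched sham-irradiated group, and ideally a restraint-only group. Under this regimen, expect the shaded dorsal dermis to lose melanin as the ventral dermis gains it, with the total staying near normal. Your score would exaggerate the response, and a higher score under stress could simply mean a paler dorsal side. Covering the other ear won't solve this, because stress acts on the whole mouse.

Process all groups together with identical staining and thresholds. On each side of the cartilage, measure dermal and epidermal melanin separately as positive area per millimeter of ear, and average within animals.

For each treated group, divide the ventral mean by the sham ventral mean, the dorsal mean by the sham dorsal mean, and their sum by the sham sum. Give confidence intervals. Then compare your two UVB groups on those same three measures. Conclude that stress adds dermal pigment overall only if it raises the sum.

Only one laboratory has described the shaded-side decline, so confirm it in your dorsal measurements.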